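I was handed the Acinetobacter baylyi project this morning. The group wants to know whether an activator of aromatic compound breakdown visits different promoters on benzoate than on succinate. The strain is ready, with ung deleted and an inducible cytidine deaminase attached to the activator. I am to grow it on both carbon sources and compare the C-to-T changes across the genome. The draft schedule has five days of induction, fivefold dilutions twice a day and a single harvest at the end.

The single harvest bothers me. It assumes that a permanent mutation makes a permanent signal, but I will be measuring a fraction of a competing population. With these fusions, that fraction can top out around a day and then slide at every target, probably because heavily edited cells divide more slowly.

Days two to five add roughly 19 generations. Ignoring fresh edits, the odds of being edited scale by 2^(−sg), where s is the growth deficit and g counts generations. If I suppose s is 0.1, only about a quarter of the odds remain. The cost could also differ between my media, which might look like different binding.

I cannot assume that the peak falls at 24 hours in this species, so I will find it on each carbon source. I will induce at an OD600 around 1.0, freeze a pellet at every dilution and Sanger sequence strong and weak known promoters, following each one's most edited base. Peak pellets from three independent cultures per medium will go for genome sequencing with controls. Even then, apparent differences will need binding assays.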